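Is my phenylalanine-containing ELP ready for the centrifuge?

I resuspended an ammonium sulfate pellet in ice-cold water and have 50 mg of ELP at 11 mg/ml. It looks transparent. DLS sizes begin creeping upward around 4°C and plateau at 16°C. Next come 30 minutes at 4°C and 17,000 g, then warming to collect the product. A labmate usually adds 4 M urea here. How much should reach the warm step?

Best answer: Probably about two thirds, or about four fifths if you spin for just 2 minutes. Aggregation has barely begun at 4°C, so most ELP stays up, but even transparent samples lose more with longer spins. Skip the urea for now, because 4 M can block the transition you need when warming. Start at 2 minutes and extend only if contaminants remain. Since these fractions reflect just one protein, check yours: run both fractions on a gel, correct for volume and dilution, and multiply 50 mg by the supernatant's share of ELP.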